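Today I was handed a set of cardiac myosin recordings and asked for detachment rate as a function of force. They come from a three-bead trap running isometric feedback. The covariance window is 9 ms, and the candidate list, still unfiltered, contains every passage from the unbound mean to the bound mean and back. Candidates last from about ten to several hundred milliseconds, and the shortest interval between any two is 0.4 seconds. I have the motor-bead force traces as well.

My first thought is whether any attachments have been broken up. Feedback can bring covariance spikes of a few milliseconds during binding. Those would leave neighboring candidates less than two windows apart, with force staying off baseline between them, and I would have to reunite them before filtering.

Here two windows is 18 ms, and the smallest interval is 400 ms. Since the list is unfiltered, no deleted fragments are hiding shorter intervals. There is nothing to reunite, so I will treat each candidate as one attachment.

I will refine the boundaries at the threshold where the bound and unbound distributions overlap least, then drop anything below the 18 ms dead time. For each remaining event, I will average motor-bead force from 2 ms after its start to 2 ms before its end. I will subtract the baseline taken 4 ms after release, once I have seen that force settles by then. Then I can fit rate against force by maximum likelihood, giving each duration t the density k(F) exp[−k(F)(t − 18 ms)].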